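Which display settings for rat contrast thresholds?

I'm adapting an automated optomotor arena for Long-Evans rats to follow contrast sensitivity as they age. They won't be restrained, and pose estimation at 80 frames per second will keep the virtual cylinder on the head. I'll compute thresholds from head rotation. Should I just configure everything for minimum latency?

Keep the tracking fast, but make the cylinder's center follow gently. With mice, quick recentering brings apparent agitation and can become self-sustaining: the animal jerks, the scene follows, and the animal reacts again. That comes from one four-monitor setup, so treat it as a possibility to test in rats. A looming-like startle is the likely explanation, but if tracking jumps are responsible, fast and accurate following might be harmless.

Run the center coordinates through a moving average, with rotation and scored angles excluded. Log head and center with live rats, and increase the window until any such cycles cease. Twenty frames is workable for mice, but lasts only a quarter second on your camera. Expect spatial frequency errors up to roughly head offset divided by screen distance.

Then alternate repeated one-minute raw, smoothed and fixed-center runs in a few rats, counting startles and cycles on video. Restlessness with a fixed center means hunting for another disturbance first. If raw runs consistently match fixed ones for calm, skip smoothing. If they're worse, use the shortest window that closes the gap at every age.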